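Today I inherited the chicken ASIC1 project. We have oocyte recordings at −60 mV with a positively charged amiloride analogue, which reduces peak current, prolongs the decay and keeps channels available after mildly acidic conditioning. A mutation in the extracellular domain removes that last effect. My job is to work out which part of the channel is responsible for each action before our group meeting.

It would be easy to put block in the pore and everything else at the mutated residue. Yet a mutation can erase a drug effect by disturbing desensitization itself, so I need the mutant's drug-free curve.

Above all, I need each effect at a positive voltage too. On ASIC3, amiloride's steady-state shift almost vanishes there as block weakens, while decay stays slowed. I cannot assume this holds for our channel and analogue, so I will test it.

At −60 and +50 mV, with calcium matched, I will condition across a pH series with and without analogue, then apply a drug-free acid test. After confirming that longer conditioning changes nothing, I will fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))], leaving n free, and compare the midpoint shifts. Fractional block and decay time constants get their own comparisons.

Whatever weakens alongside block may involve the pore, and whatever persists probably arises outside the membrane field. A pore mutant with normal baseline gating would provide a useful cross-check.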